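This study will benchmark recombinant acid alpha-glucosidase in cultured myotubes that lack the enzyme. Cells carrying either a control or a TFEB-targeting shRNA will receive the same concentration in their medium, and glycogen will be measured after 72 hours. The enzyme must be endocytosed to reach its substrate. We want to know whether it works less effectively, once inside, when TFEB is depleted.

The primary comparison will be glycogen clearance at equal cellular enzyme content. Equal concentrations in the medium do not ensure this, and cells containing less enzyme could clear less glycogen even if every molecule worked normally.

The concern comes from a TFEB/TFE3 double-knockout fibroblast line, which accumulates less dextran than its wild-type partner even when fed. Experience with uptake in such knockouts is uneven across labs, and it may not carry over to muscle, to TFEB depletion alone or to this enzyme. We will establish what our myotubes hold before interpreting their response.

1. At 72 hours, wash the cultures and quantify the recombinant enzyme by immunoassay, using an antibody that recognizes both precursor and processed forms. Define load as enzyme per milligram of total protein in treated cells minus the corresponding vehicle value.
2. Measure dextran accumulation in companion wells. Neither dextran nor receptor abundance will determine dosing, because such indicators can disagree with each other and with the cargo.
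3. Calculate clearance as vehicle minus treated glycogen per milligram of protein, separately for each shRNA. Report starting glycogen as well.
4. If enzyme loads agree, analyze the equal-dose cultures as planned.
5. If depleted cells hold less, test a range of concentrations and incubation times, with additional high concentrations for those cells and a matched buffer control for each condition. Look for several loads common to both groups, and compare clearance at those loads after equal treatment times.
6. If there are none, try an alternative delivery method, or supply the enzyme before depleting TFEB. We will draw no conclusion about intracellular performance from ranges that do not overlap.

The equal-dose result will be reported as the total effect of TFEB depletion on treatment, uptake included. We will rate the enzyme as less effective inside depleted cells only if they clear less glycogen with the same amount on board.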